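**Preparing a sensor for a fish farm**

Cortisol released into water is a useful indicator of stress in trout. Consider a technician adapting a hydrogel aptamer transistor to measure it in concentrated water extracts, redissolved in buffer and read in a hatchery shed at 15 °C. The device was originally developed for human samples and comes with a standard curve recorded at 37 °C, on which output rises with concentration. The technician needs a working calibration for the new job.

The detail that matters is the 22-degree gap between calibration and use. Cortisol carries no charge, so the device detects the DNA's change of shape on binding. Cooling alters the unbound shape, and a rising response may disappear or become a falling one although cortisol still binds. A new blank cannot compensate. Run standards at several temperatures spanning those of the shed, noting the direction of each response. Build the working curve at 15 °C in the sample buffer. If that curve is flat, hold the device at a responsive temperature and calibrate there.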